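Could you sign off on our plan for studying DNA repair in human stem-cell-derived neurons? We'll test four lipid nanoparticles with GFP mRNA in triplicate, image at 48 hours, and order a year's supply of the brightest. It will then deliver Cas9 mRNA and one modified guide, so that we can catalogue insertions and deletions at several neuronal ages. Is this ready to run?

The purchase rests on a rehearsal with different contents. Where container and contents interact, the winner of a rehearsal may lose on the day.

Here a single short RNA stands in for a long RNA plus a guide. You might buy a year of poor editing, and miss rare repair products for lack of edited alleles. In these neurons, a large GFP lead can turn into an editing deficit, probably because particles package or release the cargoes differently. That doesn't make dim particles generally better, but it makes them unsafe to discard.

Add one stage before ordering. Buy small amounts, and let GFP flag only failed delivery and toxicity. Compare the remaining candidates with Cas9 mRNA and guide (1:1 by mass, 125 ng per 20,000 cells and a lower dose, three wells each). Read indels and viability at two weeks, and order once the winner holds with new particles and a new differentiation.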